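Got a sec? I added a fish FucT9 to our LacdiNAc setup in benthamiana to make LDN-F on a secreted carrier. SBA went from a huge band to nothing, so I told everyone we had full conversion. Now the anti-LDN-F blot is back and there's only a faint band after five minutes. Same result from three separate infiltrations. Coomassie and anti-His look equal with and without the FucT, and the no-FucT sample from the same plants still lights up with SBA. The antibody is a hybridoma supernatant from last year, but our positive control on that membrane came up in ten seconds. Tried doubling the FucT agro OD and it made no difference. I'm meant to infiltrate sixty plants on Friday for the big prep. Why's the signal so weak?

My best bet is that you have limited LDN-F alongside fucosylated GlcNAc with no GalNAc on it. Pufferfish FucT9a can give that mixture in benthamiana, and yours may too. SBA disappears whether GalNAc is masked or absent, so I'd tell the others that conversion is unconfirmed and hold the big prep. Too little FucT is unlikely, since doubling it changed nothing and leftover LDN should still bind SBA.

Whether the GalNAc is never added or removed later is unsettled. The best fix is probably Schistosoma mansoni FucTD or FucTE, which give mostly LDN-F with little or no side product, though check that on your carrier.

Alternatively, there was little LDN to start with, since a minor glycoform can give a huge lectin band. Then you need more GalNAc transferase activity. Or the antibody sees your N-glycans poorly. Your control shows that the supernatant works, but it may carry far more epitopes.

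The quickest test uses samples you already have. Digest a few micrograms overnight with an α1,3/4-fucosidase and blot with SBA, alongside a mock digest and dilutions of the no-FucT sample. Strong recovery points to low abundance or poor detection, and weak recovery suggests missing GalNAc. Digest your positive control too, and trust a weak result only if that loses its antibody signal.

To estimate proportions, send the existing pair for MALDI of glycans released with PNGase A, before and after combined β-N-acetylglucosaminidase and β-N-acetylhexosaminidase digestion. The no-FucT antennae should digest completely. Both fucosylated products survive, with fucosylated GlcNAc 203 Da lighter. With anthranilic acid labeling in negative mode and a core bearing xylose and fucose, expect it at m/z 1657 and LDN-F at 1860. Report each separately as a share of total glycan signal after digestion.

Order FucTD or FucTE now, and use Friday for a few plants, with your FucT at OD600 0, 0.01, 0.03, 0.1 and your usual level, each at normal and doubled GalNAc transferase. Include P19 and equalize total OD with an empty vector strain. More LDN-F with less FucT would suggest competition in the Golgi or reduced GalNAc transferase expression, and might give you a usable recipe. Don't count on later Golgi targeting, since the side product can form even with the rat sialyltransferase anchor. Sow replacements now in case the sixty get too old.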